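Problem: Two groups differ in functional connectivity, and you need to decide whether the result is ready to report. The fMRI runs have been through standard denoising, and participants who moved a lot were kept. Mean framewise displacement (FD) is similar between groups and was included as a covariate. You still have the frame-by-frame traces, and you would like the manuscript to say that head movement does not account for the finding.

Diagnosis: You have shown only that average displacement is similar. Spikiness, frequency content and persistence also vary between people and can relate to connectivity.

Remedy: Summarize every trace by its mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale. Add three Hurst estimates (MATLAB's wfbmesti). From a maximal overlap wavelet transform, add the share of variance at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).

Average these within participants, standardize them, and run principal component analysis, checking that split halves give similar loadings. Compare the groups on features and scores, then refit with about five leading scores as covariates.

Verification: Remove those scores from connectivity by regression. If permutation-tested partial least squares still predicts the residuals from the features, add components and repeat. Present the final group effect beside the original.

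Limits: A surviving effect is robust to measured motion, although breathing and global signal remain candidate explanations. A shrinking effect may partly reflect lost true variance. Spectral and Hurst features are noisy in one short scan.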